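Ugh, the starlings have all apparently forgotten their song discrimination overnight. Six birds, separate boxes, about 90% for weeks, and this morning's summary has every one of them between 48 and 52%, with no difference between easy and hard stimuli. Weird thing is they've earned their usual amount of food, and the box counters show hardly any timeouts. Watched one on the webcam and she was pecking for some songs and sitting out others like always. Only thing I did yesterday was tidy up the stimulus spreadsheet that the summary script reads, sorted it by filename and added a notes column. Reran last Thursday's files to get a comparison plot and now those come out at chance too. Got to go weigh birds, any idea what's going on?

Your birds are almost certainly fine, and the spreadsheet edit has broken the scoring. Thursday's behaviour can't have changed, and normal food with few timeouts means the boxes are still seeing correct responses.

There are three ways this could have happened, likeliest first.

1. The script matches stimuli by row position, so sorting gave songs the wrong labels. Restore the old order for now, then make it match by filename.

2. Only the filename column was sorted, separating names from their go/no-go labels. You'll need the previous version, because sorting again won't repair it.

3. The notes column shifted a column that the script reads by position. Move the notes to the far right, and read columns by header.

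To tell them apart, check ten or so songs whose categories you know. Wrong labels mean the second cause. If they're right, delete the notes column in a copy and rerun Thursday. Recovery means the third, and continued chance means the first.

When you're back from weighing, save the edited sheet separately and restore the original from version history or backup. Thursday and today should both return to about 90%. If there's no backup, rebuild the labels from the box configuration files or the rewards and timeouts in the raw logs. Keep the birds on their normal schedule, and regenerate any summaries made since the edit.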